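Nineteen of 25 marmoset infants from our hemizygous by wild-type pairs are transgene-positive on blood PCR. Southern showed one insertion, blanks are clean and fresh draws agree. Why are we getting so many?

My best bet is blood chimerism. Marmoset littermates routinely exchange blood stem cells in utero, so a noncarrier with a carrier twin stays positive on every draw. In twins, that predicts 75% positives, almost exactly your 76%. Luck alone gives 19 or more of 25 only about 0.7% of the time.

The quickest discriminator is your litter records. With chimerism, littermates are nearly always all positive or all negative. Untreated skin also contains the twin's blood cells, so culture skin fibroblasts, freeze, thaw and reculture for at least five days to deplete those cells. Then repeat the PCR with a host gene control, expecting about half to be positive. To check depletion, confirm that cultures from females with male littermates lack SRY.

If the excess remains, split the results by parent and consider these.

1. A second, unlinked insertion also gives 75%, and can hide through comigrating bands or a digest that releases only an internal fragment. Repeat the Southern on parents and offspring with two separate enzymes that give junction fragments. With two loci, carriers should inherit one, the other or both.
2. One parent may be homozygous, if both of its parents were carriers. It would have only positive offspring and inflate the pooled figure. Digital PCR will check dosage.

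Before choosing breeders, confirm them by PCR on depleted fibroblasts and, for mature males, sperm DNA. Don't substitute sperm fluorescence, because a chimeric noncarrier's sperm can read positive, though how often is unknown.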